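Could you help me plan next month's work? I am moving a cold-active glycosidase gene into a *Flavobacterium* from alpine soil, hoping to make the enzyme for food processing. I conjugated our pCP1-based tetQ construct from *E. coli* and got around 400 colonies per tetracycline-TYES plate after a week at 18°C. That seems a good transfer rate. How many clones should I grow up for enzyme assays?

Hold off on the assays, because those colonies may have no plasmid. In *F. psychrophilum*, the same plates can grow hundreds of recipient colonies by days 6–7 with a donor that carries nothing. I don't know whether your soil isolate shares this behaviour, so here is how I would proceed.

1. Repeat the mating beside one using the plasmid-free donor strain, with equal cell numbers, one batch of agar and equal incubation. Similar counts would mean that your 400 tells you nothing about transfer.
2. Meanwhile, restreak some existing colonies alongside the parent and extract plasmid. Be prepared to find none.
3. If the control grows, exchange the tetQ coding sequence for aac(6′)-aph(2″), retaining its expression signals. In *F. psychrophilum*, 10 µg/mL gentamicin should give true transconjugants in 3–4 days with an empty control. Check that concentration on your isolate at full plating density.
4. Inspect daily and pick before anything appears on the control.
5. Assay a handful of clones confirmed by extraction.

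If the tetracycline control stays clear and your clones contain the construct, keep your present vector.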